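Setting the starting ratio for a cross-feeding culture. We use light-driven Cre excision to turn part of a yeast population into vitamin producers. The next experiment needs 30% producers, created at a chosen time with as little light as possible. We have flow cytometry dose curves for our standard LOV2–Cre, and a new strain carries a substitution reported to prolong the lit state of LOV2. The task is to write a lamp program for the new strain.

A program rescaled from the published lifetime could miss both the ratio and its timing. Recovery mutations often make a fusion active in darkness, so producers may exist before the lamp comes on, and the active state may be prolonged far less than advertised.

1. Grow both strains unlit for the full planned duration, with lit cultures alongside. Excision is irreversible, so a brief control underestimates background.
2. Reject the new strain if it leaks appreciably or responds poorly, because no lamp setting undoes earlier conversion. Keep the standard strain and other candidates available.
3. If it passes, measure its conversion ceiling at the working temperature, since plasmid loss and temperature both affect yield.
4. Calculate the required induction as (0.30 − dark)/(ceiling − dark), so that existing producers count toward the target.
5. Choose the program from the new strain's own pulse responses, trying 10- and 60-second periods at 10–50% light. Isolated-domain rates cannot supply this calibration.

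Not every lab sees such leak, so confirm the producer fraction just before and after illumination.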